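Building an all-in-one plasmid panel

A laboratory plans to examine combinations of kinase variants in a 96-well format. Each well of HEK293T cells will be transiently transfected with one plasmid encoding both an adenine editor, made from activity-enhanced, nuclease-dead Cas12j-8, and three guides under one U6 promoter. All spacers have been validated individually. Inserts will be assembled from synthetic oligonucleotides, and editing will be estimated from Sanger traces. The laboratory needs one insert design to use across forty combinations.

The telling detail is that the inactive Cas12j-8 will meet its guides inside cells. In a purified reaction, Cas12j needs its RuvC site to cut an array into guides, so a designer might build tRNAs or ribozymes into all forty inserts. In HEK293T cells, however, the engineered editor performs about as well with three spacers separated only by direct repeats as with single guides. A 3′ HDV ribozyme also appears dispensable. The mechanism is unknown.

Make the standard insert three consecutive repeat-spacer units followed by a terminator. With 36-base repeats and 18–20-base spacers, it takes about 170–175 bases before cloning ends. Two tRNAs would lengthen every insert by about 80%.

Few spacer sets have been examined, so try several combinations before building the panel. Compare each with its single-guide plasmids, separately and mixed, using the same backbone and total DNA. Divide array editing by control editing at the same base, using amplicon sequencing where Sanger signals are weak. Adopt the design if it equals the mixture within replicate variation. Otherwise try reordered spacers, a terminal repeat or a 3′ ribozyme, and then internal processing elements, none of which is a proven remedy.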